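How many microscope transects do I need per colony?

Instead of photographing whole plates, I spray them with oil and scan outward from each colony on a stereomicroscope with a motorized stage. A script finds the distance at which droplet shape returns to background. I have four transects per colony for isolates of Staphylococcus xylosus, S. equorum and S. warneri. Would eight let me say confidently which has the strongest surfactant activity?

Extra transects will only sharpen your estimate of how far the surfactant got. Your species may secrete different molecules, and one that barely leaves the colony will score low however active it is. Low solubility is the suspected reason, although that hasn't been shown directly.

I'd spend the time testing the colony material itself. Grow a duplicate of every plate and keep it free of oil. Lift each colony into 500 µL of sterile water, give it 10 seconds on the vortexer, and dispense 20 µL onto a flat piece of Parafilm. Image it at one minute and measure across the drop, doing likewise for water and 1% SDS. A convenient score is (sample − water) / (SDS − water), with higher values meaning more activity.

Plot that score against your transect distance, ideally for three independent cultures apiece. You can't predict whether they will agree, so include every isolate. Repeat any mismatches and keep the numbers separate. The drops tell you whose colony yields the most activity, and the transects tell you whose surfactant reaches farthest.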